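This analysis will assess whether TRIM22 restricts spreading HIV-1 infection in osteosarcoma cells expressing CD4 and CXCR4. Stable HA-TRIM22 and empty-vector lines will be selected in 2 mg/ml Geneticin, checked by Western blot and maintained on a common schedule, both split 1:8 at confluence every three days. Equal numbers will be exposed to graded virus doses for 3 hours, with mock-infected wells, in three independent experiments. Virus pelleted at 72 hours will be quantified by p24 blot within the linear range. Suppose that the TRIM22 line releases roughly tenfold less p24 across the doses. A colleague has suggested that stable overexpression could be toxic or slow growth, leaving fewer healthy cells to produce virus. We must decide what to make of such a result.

Pelleted p24 measures the particles released by the whole culture, so it depends on both the number of producing cells and how well the virus replicates in them. Equal seeding matches cell numbers at the start, and any later gap must come from a difference in growth or survival.

Routine passage already limits how large that difference can be. A line that regains confluence three days after a 1:8 split completes about three doublings in 72 hours, and both lines do so under the same selection. To end the assay with tenfold fewer cells, the TRIM22 line would have to stop growing altogether, and it could not then keep to that schedule. Even a 20% shortfall per passage would compound to about half the cells within three passages and become obvious. A smaller, unnoticed difference would be far too slight to account for the result, even allowing for some amplification over the few rounds of spread. Toxicity or slow growth is therefore not a credible explanation.

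A roughly tenfold reduction across doses, reproduced in the three experiments, will be read as restriction of spreading HIV-1 infection by overexpressed TRIM22 in these cells. We will report the p24 ratio to empty vector at each dose, with its variation between experiments, and state the shared passage schedule. Because the readout accumulates over multiple rounds, it will not identify which step of replication is inhibited.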